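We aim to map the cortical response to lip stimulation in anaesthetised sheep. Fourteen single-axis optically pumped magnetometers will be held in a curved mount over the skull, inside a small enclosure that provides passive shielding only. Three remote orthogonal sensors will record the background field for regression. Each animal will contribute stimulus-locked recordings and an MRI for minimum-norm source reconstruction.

Following regression, our provisional pipeline will include first-order homogeneous field correction. Data and lead fields will be multiplied by I − N pinv(N), where each row of N is a sensor's unit orientation. Even a halving of amplitude will not justify rejection, because omitting correction may leave enough interference to displace the source.

As the benefit in sheep is uncertain, we will also process identical trials uncorrected. Correction will be confirmed if SNR, defined as |peak mean − baseline mean| / baseline standard deviation, increases across animals and maxima remain plausible for somatosensory cortex. Final estimates will use held-out trials.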